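Dear student,

An easily met condition often stays satisfied after a harder one has failed. Cells with defective mitochondrial ribosomes can keep normal amounts of one respiratory enzyme subunit, possibly because it turns over slowly. Blot only that subunit and you would pronounce the enzyme healthy, although its activity has dropped.

Zinc-finger proteins teach something similar. A preparation can glow with its fluorescent tag and run at the expected size, yet pull no consistent sequence from a DNA library. Nobody knows why, but successful expression evidently promises too much.

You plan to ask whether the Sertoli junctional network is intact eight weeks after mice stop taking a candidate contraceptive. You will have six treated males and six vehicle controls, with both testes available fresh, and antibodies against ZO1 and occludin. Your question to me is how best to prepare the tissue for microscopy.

Your claim needs connections, and merely finding the components would overstate recovery. Basal staining would be your reassuring band, with continuity as the unmeasured activity. Cross-sections catch the mesh on its edge, where ZO1 and occludin can coincide despite fragmentation, so you might call lasting damage reversible.

Happily, you can keep ZO1 as your marker. Separate the tubules from one testis and fix them whole for five hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂. Stain, then project confocal stacks of the nearer surface. Once your controls show a connected network, trace the treated cells' borders for breaks.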